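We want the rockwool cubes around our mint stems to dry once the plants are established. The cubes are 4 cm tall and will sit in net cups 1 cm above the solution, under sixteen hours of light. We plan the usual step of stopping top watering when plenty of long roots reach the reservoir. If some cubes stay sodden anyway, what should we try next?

Look first at what still joins those cubes to the reservoir. Wet filaments tend to cling to one another, and the fine spaces between them draw liquid upwards. Your mint roots may do this, so the growth that prompts you to stop watering could start irrigation from below. Waiting longer would then gain you nothing.

Just three bundled chrysanthemum roots across a 1–2 cm gap can keep peat above 70% water by volume, while unconnected pots dry. Mint in rockwool needs its own check.

Leave the cups seated, because lifting can stick roots together, and see whether the sodden cubes have a continuous wet bundle beneath them. Tease the bundles apart under a few, and leave others alone. If wicking is responsible, the separated ones should become drier. In that case, try a wider gap, keeping the root tips submerged, and measure the moisture again.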